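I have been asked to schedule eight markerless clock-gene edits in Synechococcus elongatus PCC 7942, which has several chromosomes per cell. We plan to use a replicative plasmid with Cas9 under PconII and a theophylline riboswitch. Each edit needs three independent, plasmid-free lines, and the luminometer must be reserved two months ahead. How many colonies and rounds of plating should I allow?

Every date depends on a gently expressed enzyme reaching all copies of its target. Gentle expression helps cells tolerate a toxic tool, but it can leave too little activity after induction, and the cost only appears later as repeated screening.

In Synechocystis, PconII designs edit inefficiently, probably because they make too little Cas9 for about twenty chromosomes. My organism has fewer, so this is only a suspicion. If it holds, a one-round schedule will be optimistic, and I could reach the booking with mixed lines.

I will therefore get my numbers from a one-locus pilot. Beside our design I will test the strong promoter and tight switch that work in Synechocystis: Ptrc with its 5′ UTR, constant region and riboswitch B. Riboswitch C is no safe fallback, being weak yet leaky there. I will count transformants against a no-Cas9 control, try 0.25 mM theophylline, and multiply survival by the fully edited fraction to compare yields. That fraction will guide how many colonies I screen, with a spare restreak for harder loci. I will also test curing with PnrsB driving LVA-tagged MazF, supplying the Synechocystis nickel regulators if necessary, and reserve the instrument once both steps are timed.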